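If two culture wells yield equal amounts of dye, a microbiologist will naturally infer that their bacterial films are alike. But the dye comes from both the bottom and a rim at the liquid's surface. A thick rim can conceal a real change below, which is why the two should be inspected separately.

Gene editors face a similar puzzle when testing their tools on DNA circles injected into fish embryos. Whole embryos can show little editing although isolated nuclei show it clearly, probably because untouched circles outside the nuclei dilute the signal. In either field, a flat total can hide a lively part.

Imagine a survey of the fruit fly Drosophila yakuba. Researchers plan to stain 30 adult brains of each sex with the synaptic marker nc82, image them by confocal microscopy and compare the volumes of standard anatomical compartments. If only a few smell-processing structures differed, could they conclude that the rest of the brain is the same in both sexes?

They could not, because each volume is a sum, and a sum barely moves when just one small contributor changes. The compartment resembles the whole well or embryo, while any sex-specific patch resembles the bottom film or nuclei. A striking local enlargement could be recorded as nothing.

This happens in the related D. melanogaster. Its strongest differences straddle compartment borders in the upper brain, where certain regions are about 40% larger in males. Though discovered by computer alignment, they are visible enough in raw images for informed observers to identify sex nearly every time.

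Whether yakuba shares them needs checking. The researchers should compare slices at corresponding depths, beginning with the arch above the central complex, the ring around the mushroom body's stalk and the junction between them, then the pars intercerebralis region at the upper midline. If those cues hold, trained observers should be able to sex a fresh set of coded brains with very few mistakes.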